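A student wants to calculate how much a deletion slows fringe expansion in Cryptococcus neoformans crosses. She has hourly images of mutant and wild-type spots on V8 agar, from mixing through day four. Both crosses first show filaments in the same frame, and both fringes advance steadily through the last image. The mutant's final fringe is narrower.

A fringe advancing at speed v from onset s has width w = v(t − s) at time t. Width comparisons therefore reflect speed when growth periods match.

Timing can differ: a repressor mutant may filament by about 8 hours yet finish with less fringe, so regulatory direction requires onset and sparse interior counts from diluted spreads. Evidence across labs is mixed, so check timing in each replicate.

Here, both crosses start together and neither stops. The shared interval cancels, giving v(mutant)/v(wild type) = w(mutant)/w(wild type). She can simply divide the final widths.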